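Stem pieces swirl for days in a flask containing medium, solvent and a drug meant to double their chromosomes. Some shoots duly come out doubled. But a few can do so without the drug, possibly from the stress of handling, and only an equally shaken, drug-free flask reveals them.

Cell biologists face something similar when yeast raise the electrical resistance of a sheet of gut cells. That usually means tighter seals between the cells, but it can happen while the seals loosen, perhaps because the yeast themselves impede current. Both treatments are packages, and the interesting ingredient gets the applause for the whole.

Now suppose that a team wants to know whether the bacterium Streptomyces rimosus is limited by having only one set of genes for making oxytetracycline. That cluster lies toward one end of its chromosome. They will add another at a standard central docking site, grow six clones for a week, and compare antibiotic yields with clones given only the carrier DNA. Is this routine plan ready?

This treatment is a package too, and comparing it with its absence can't apportion the credit. The second copy is the interesting ingredient, like the drug. Its new address comes along with it, like the shaking or the yeast's physical presence. If genes work harder there, the team will overrate the importance of number. The extra antibiotic would be real, however, so they need a better control, whereas the cell biologists need a different measurement.

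A single cluster at a new address can yield as much as two copies. It can also bring no improvement: laboratories' results are mixed, and the explanation is unsettled. The plan therefore needs one more strain. The team should delete the original cluster, confirm that production ceases, and install exactly one copy at the docking site. They should grow several such clones beside the rest, and credit a second copy only with the margin by which two copies beat one at either address.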